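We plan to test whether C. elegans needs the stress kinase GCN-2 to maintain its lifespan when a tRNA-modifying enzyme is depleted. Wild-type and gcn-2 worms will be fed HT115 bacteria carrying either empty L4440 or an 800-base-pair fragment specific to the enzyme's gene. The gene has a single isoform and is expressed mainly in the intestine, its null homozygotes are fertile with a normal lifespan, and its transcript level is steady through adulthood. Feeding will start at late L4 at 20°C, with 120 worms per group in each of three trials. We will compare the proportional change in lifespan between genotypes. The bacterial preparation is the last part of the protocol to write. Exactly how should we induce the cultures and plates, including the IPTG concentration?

My first worry is whether the knockdown could be too strong. The null homozygotes are fertile with a normal lifespan, and feeding starts after development, so I see no reason to weaken induction. If depletion harms gcn-2 adults, that is the effect being tested.

Could it be too weak or too late? The intestine responds well to feeding RNAi, 800 base pairs is a suitable trigger, and there is no alternative isoform to escape it. The transcript persists through adulthood, so there is something to silence. Existing protein and modified tRNA might linger, but extra IPTG would not clear them faster.

Could induction fade? The assay lasts weeks, but routine transfers replace the lawn every few days. Nothing here pushes me away from standard induction on the plate, so I would use 1 mM IPTG.

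Grow a fresh colony of each HT115 strain for 12 to 16 hours at 37°C in LB with 100 µg/mL ampicillin and no IPTG, keeping tetracycline for the streak plates only. Cool autoclaved NGM to about 55°C, then add IPTG to 1 mM and carbenicillin to 25 µg/mL. Store the plates in the dark at 4°C and use them within two weeks.

Match the cultures by optical density, concentrate them fivefold, and seed 150 µL per 6 cm plate. Let the lawns dry and induce for 24 hours at room temperature. Add late L4 worms at 20°C, transferring them to freshly induced plates daily during egg laying and every two to three days afterward.

I am fairly confident that this will substantially lower the transcript in both genotypes. Given the null phenotype, I expect little change in wild-type lifespan, while the gcn-2 response remains open.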